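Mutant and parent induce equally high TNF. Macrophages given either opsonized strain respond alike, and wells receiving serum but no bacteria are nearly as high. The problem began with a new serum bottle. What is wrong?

The new serum is almost certainly stimulating the macrophages itself, most likely through endotoxin contamination. That background could hide any difference between the strains, so these runs don't tell you whether the mutant has a phenotype.

These are the causes I'd consider, in order.

1. The serum contains endotoxin or other microbial products. Replace it with a tested, low-endotoxin lot, since neither filtration nor heating at 56°C will remove endotoxin.
2. Something is growing in that bottle. Plate some on blood agar, and discard the bottle and its aliquots if anything grows. An unopened bottle of the same lot may be fine.
3. The serum differs in processing or donor composition. Active complement, immunoglobulin aggregates or antibodies against the cells can contribute to activation. Check that the species and heat treatment match the old bottle, and try spinning out aggregates. Heat inactivation may help, but it also removes complement opsonisation.

One plate without bacteria should narrow it down. Compare medium alone, old serum or another trusted lot, new serum, heated new serum (56°C for 30 minutes), and new serum preincubated with 10 µg/ml polymyxin B. Include 1 to 10 ng/ml LPS with and without polymyxin to show that the block works, and measure TNF at four hours. Suppression by polymyxin points to endotoxin, while loss on heating suggests complement. If neither helps, other microbial products remain possible. Put serum diluted in medium straight into the ELISA too, because signal without cells means assay interference or TNF already in the serum.

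The quickest way forward is to change lots. If you can't yet, wash the bacteria twice after opsonisation and take a serum-only tube through the same washes, or compare unopsonised strains for now. Once the background is near that of medium alone, repeat at MOIs of 1, 10 and 50, since saturated TNF can also conceal a difference. When you find a good lot, freeze enough single-use aliquots at −80°C to finish the project.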